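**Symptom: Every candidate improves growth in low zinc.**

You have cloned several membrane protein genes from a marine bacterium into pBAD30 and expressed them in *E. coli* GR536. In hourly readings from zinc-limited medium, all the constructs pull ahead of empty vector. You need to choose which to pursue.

**Likely cause:** The baseline may be damaged. Intact pBAD30 promotes lysis by this strain's ϕ80 prophage, and even an irrelevant insert can relieve it.

**Action:** Rerun with untransformed GR536 and an inactive-insert control. Record OD600 every six minutes and look on a linear plot for dips below about 0.25, which hourly readings can miss. Test supernatants taken then for plaques on a sensitive strain. If empty vector alone collapses, substitute the inactive construct, provided it grows like untransformed cells. Pursue only candidates that outperform both specifically when zinc is scarce.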